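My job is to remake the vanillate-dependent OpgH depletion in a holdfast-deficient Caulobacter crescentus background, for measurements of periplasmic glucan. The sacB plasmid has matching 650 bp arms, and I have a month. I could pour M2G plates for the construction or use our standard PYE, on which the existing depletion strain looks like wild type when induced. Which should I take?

The argument for PYE rests on a strain that has already survived being made. That tells me little about the passage through transformation and selection, when a cell with an altered defence may have less in reserve than it needs.

The defence here is glucan, which matters to the envelope in dilute media such as PYE. That probably explains why this construction can fail there, though nutrition or growth rate could also contribute. I might get almost no deletants instead of half, spend my month on PCR, and end up blaming the holdfast mutation.

So I will pour M2G. OpgH depletion strains should be built in it with inducer, even though they grow normally in induced PYE cultures afterwards. I will autoclave agar in water for 1.5% final, cool it, and add the M2 salts, magnesium, calcium, iron and 0.3% glucose. Every plate and broth gets 0.5 mM vanillate. Nobody knows which step is sensitive, so even recovery and patching stay in M2G.

I will budget three to five days per plating at 30°C, then check 24 sucrose-resistant, kanamycin-sensitive colonies with outside primers. If all retain opgH, I will review the medium and complementation before setting up another PCR.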